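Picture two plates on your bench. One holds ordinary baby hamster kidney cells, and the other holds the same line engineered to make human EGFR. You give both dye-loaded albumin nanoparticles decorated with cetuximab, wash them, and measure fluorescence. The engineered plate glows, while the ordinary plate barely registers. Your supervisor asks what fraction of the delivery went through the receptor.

You'll want to call the dim plate background. But hamsters have EGFR too, and cetuximab's failure to bind the mouse version doesn't rule theirs out. That faint glow might be mostly receptor-dependent.

So let each line supply its own background. Saturate matched wells with free cetuximab, from an hour before dosing onward. Subtract vehicle blanks, then calculate (unblocked − blocked)/unblocked. That's your fraction. Do this for the ordinary cells too. If they reproducibly get dimmer, suspect hamster EGFR. The evidence for that route is still thin, and a knockout would settle it.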